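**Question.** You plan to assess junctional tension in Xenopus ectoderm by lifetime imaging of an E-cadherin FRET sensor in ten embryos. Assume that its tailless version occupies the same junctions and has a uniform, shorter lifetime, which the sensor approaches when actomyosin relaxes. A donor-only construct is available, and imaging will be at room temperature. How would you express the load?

**Model answer.** The obvious baseline is a modified molecule. Such references conceal an effect when the modification itself pushes the reading the same way. A supposedly harmless fluorescent tag, for instance, can kill vulnerable cells and so disguise a test protein's toxicity.

Here, that would require tail removal to lengthen the lifetime as tension does. Truncated nesprin-2G and NEMP1 controls do read longer than their sensors in mouse limb buds, falsely implying negative tension. This control, however, has the usual ordering, as is known for Xenopus E-cadherin. It is also correctly located, regionally stable and approached on relaxation, which qualifies it as a baseline.

I would therefore fit the decays as usual for tissue, leaving out the fast, probably autofluorescent component, and report sensor minus tailless lifetime as relative load, with each embryo as one replicate.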